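A few changes to its binding pocket make a plant hormone receptor respond to the agrochemical mandipropamid. It can still respond weakly to the original hormone, probably through leftover affinity, so a high dose intended for the natural receptor trips the engineered one too.

In isolated mouse retina, drugs meant to silence rod and cone input can let part of the darkness signal through, probably because one class of glutamate receptor is not fully blocked. The surviving response invites a false explanation. Whether by redesign or by blockade, something counted as eliminated has only been reduced.

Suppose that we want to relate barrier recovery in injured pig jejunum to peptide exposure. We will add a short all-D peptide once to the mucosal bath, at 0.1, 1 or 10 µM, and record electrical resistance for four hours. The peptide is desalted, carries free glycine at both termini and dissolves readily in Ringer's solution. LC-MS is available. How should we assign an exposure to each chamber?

Multiplying dose by time would count degradation as eliminated. But like the remodelled receptor, the peptide keeps some of its old character, and as in the retina, one route stays open. Glycine is achiral, so brush-border enzymes can trim the ends despite adjacent D-residues. Nominal exposure would then be too high, and the peptide would seem less potent than it is. Its half-life may be only about twice the L form's, although results vary by laboratory and need confirming on our tissue.

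1. Double the L form's half-life in comparable tissue, or start from 80 minutes.
2. Estimate the surviving fraction as 2^(−t/half-life). For 80 minutes, expect about 12% at four hours, and allow for 2% to 35%.
3. Calibrate from 1% to above each dose, allowing for quench dilution.
4. Pilot with samples at 0, 20, 40, 80, 160 and 240 minutes.
5. Monitor products trimmed at each end and at both. N-terminal loss may dominate even if the L form mainly loses its C-terminal glycine.
6. Sample each experimental chamber likewise, and report exposure as the area under its measured parent concentration curve.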